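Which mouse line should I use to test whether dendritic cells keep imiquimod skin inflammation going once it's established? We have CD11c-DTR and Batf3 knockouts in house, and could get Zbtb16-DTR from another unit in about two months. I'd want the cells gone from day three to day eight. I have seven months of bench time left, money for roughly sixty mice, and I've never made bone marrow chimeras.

I'd use CD11c-DTR marrow in wild-type hosts and start making the chimeras now. Covering days three to eight takes repeated DT, which can kill intact mice of the standard line. Batf3 knockouts lack only cDC1s, and lack them from birth, so they can't separate initiation from maintenance.

Check the name of the other unit's line: the DC line is Zbtb46-DTR, whereas Zbtb16 encodes PLZF. Zbtb46-DTR is more specific for conventional DCs, but also needs chimeras because endothelium expresses the receptor. The wait plus reconstitution would use four of your seven months, so I'd choose it only if that specificity is essential or they can send marrow now.

Ask an experienced colleague to supervise irradiation and injections, and confirm that your animal approval covers them. For B6 hosts, a usual protocol is two doses of 5 to 5.5 Gy, three to four hours apart, followed by about five million marrow cells intravenously. Use CD45.1 hosts if possible, follow your facility's antibiotic regimen, and check blood chimerism at eight weeks.

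Budget roughly six donors, ten pilot mice and two cohorts of 22, made a few weeks apart. Compare DTR chimeras given DT or PBS, plus wild-type marrow chimeras given DT to control for toxicity. Continue imiquimod daily and give about 4 to 8 ng/g DT on days three, five and seven, starting on day two if the cells must already be gone on day three. Use the pilot to confirm skin depletion and that control inflammation lasts to day eight. Treating ears causes less weight loss than treating backs. You should finish in about five months.

Judge depletion on counts of XCR1+ cDC1s and CD64-negative CD301b+ cDC2s. With repeated DT, CD64+ inflammatory DCs may rise enough to keep total CD11c+MHCII+ and CD11b+ DC counts from falling, so count them separately in the pilot to see whether this happens in skin.

Host Langerhans cells will survive and some macrophages will be depleted, so frame the result as dependence on CD11c+ cells. If irradiation isn't available, one DT dose in intact mice on day three, read 48 hours later, tests a shorter version of your question.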